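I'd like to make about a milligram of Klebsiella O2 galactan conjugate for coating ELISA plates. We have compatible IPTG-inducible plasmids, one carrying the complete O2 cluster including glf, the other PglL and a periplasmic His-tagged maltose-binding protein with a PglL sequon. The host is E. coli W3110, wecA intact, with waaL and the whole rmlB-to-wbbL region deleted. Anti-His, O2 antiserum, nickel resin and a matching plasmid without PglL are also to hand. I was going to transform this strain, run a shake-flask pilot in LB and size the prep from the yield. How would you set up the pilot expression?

A ladder reacting with O2 antiserum would look like success, but in a whole-cell sample it could appear without any conjugate. Deleting waaL prevents transfer to lipid A core, yet galactan can still accumulate on its undecaprenyl carrier, and some could follow the protein through purification. The convincing result is a nickel-purified ladder above unmodified MBP that reacts with both antibodies and depends on PglL. Your matching plasmid makes that distinction for the cost of one flask.

If you saw only unmodified MBP, the first suspicion would be that the host deletion had removed something essential. It does remove the native glf, but your cluster replaces it, supplying UDP-galactofuranose. Losing wzx and wzy should not matter, because this galactan is polymerised in the cytoplasm and exported by the cluster's own Wzm and Wzt. Rhamnose is not needed, WecA provides the GlcNAc primer, and galE lies outside the deletion, so UDP-galactose should be available in plain LB. PglL accepts a broad range of lipid-linked glycans and meets this one in the periplasm, where your acceptor is. I see no missing step. What remains uncertain is efficiency, which the pilot will measure.

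Grow the complete strain and the no-PglL control side by side, each in about 100 mL of LB with both antibiotics in a 500 mL baffled flask. Reasonable starting conditions are induction at an OD600 of about 0.6 with 0.5 mM IPTG, followed by overnight growth at 30 °C. Extract equal cell masses by the nickel-compatible method you intend to scale, purify on the resin, and run the eluates for Coomassie staining and both blots. Estimate yield from the shifted material, since total eluted protein includes unmodified MBP.

Go ahead with this strain and those two flasks. If the PglL-dependent ladder appears, scale the culture volume to give a milligram with some allowance for losses, keeping aeration similar. If it does not, hold the scale-up and use the anti-His blot to tell whether carrier expression or glycosylation needs attention.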